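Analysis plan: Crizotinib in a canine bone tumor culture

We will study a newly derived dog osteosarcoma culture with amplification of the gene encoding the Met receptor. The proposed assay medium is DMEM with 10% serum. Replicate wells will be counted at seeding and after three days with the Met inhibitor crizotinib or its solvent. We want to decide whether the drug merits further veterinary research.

Both treatments will run with and without hepatocyte growth factor (HGF), Met's ligand, using washed cells. One Met-amplified mouse mammary tumor line does not proliferate without HGF. Should these dog cells share that need, unsupplemented wells could conceal a drug effect. Laboratories' results disagree, so we will check directly.

We will calculate doublings as log2(final count/starting count) and examine the solvent groups first. If neither grows, we will fix the culture. Equal growth will mean dropping HGF, and a partial benefit will mean reporting both drug comparisons. If HGF is required, the supplemented wells will decide sensitivity.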